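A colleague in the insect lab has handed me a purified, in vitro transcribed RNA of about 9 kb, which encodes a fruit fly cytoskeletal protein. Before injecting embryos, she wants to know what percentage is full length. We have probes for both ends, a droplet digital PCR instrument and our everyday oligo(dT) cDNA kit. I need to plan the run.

Oligo(dT) or hexamer cDNA could hide half or more of the intact molecules by losing the connection between their ends. I will use one-step RT-ddPCR, partitioning the RNA before copying it, which can approach electrophoresis at this length.

Keeping positive droplets below 20%, I will calculate linked copies as λ(5′) + λ(3′) − λ(either end), where each λ is −ln(1 − positive fraction), then divide by the two ends' mean λ.

One-step can also miss ends, and labs' results differ inexplicably, so I will first validate it on RNA of electrophoretically known integrity.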